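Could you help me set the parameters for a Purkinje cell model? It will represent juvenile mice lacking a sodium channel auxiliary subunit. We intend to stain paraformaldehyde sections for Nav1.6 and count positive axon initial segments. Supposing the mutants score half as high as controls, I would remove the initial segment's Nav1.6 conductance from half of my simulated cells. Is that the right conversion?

That count cannot set a conductance. Such a gap can close under different staining, leaving nearly all segments positive in both genotypes. It might come from a masked epitope or feeble antibody, or from mutant segments holding less channel and slipping below detection.

Compare paraformaldehyde with glyoxal using two antibodies, beginning with glyoxal and the new one. Score fraction and unsaturated brightness blind in at least three mice per genotype. Even matching fractions can accompany reduced currents, so record transient and resurgent sodium currents and fit your conductances to those.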